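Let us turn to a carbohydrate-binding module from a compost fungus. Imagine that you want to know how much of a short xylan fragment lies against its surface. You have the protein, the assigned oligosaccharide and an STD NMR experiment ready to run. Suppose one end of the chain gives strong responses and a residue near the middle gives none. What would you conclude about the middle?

You should conclude nothing yet. That residue may make little contact, or the protein may have broadened its signals until there is nothing to measure. Scaling to 100% conceals the difference, because some surviving proton always gets the top score. We know this loss occurs with human galectin-4 and linker-bearing lacto-N-neotetraose, whose internal galactose gives no STD even with ligand in 50-fold excess. The likely reason is exchange between the free and bound states.

For our fungal protein, you have to look. Take an ordinary proton spectrum of the fragment, and another with protein at the ratio used for STD. Use one buffer, one temperature and one field, and leave out the relaxation filter, which would hide broad lines. Now lay one over the other.

Does the middle residue broaden markedly, and only with protein? Then set aside the whole percentage map. A reasonable way forward is to label that residue as probably involved and separately label the protons with clear STD. Does everything stay sharp? Then read the silent middle as making little contact.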